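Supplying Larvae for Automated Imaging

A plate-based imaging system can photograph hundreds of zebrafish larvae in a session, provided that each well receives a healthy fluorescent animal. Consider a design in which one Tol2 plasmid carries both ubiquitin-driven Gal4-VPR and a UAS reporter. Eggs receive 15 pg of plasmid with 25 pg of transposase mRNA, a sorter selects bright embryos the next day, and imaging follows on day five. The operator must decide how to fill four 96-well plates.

The customary approach is to estimate yield from early fluorescence and inject a surplus to cover losses. Early brightness, however, says little about survival. Gal4-VPR and QF-VPR switch on reporters similarly within hours, but under these conditions almost no Gal4-VPR larvae should be expected to reach imaging, whereas most QF-VPR larvae will. Because both proteins carry VPR, the difference implicates the Gal4 DNA-binding domain. No practical surplus covers such a loss.

Rebuild the plasmid with QF-VPR and a QUAS reporter. Titrate it at 1, 3, 7.5 and 15 pg, spreading roughly 100 embryos per dose over three clutches, and record death and deformity until imaging day. Always include transposase, since even Gal4-VPR looks harmless without it, probably because expression is brief and sparse. Run transposase-only and frameshifted-driver controls alongside, giving both the same transposase dose.

Choose a dose that yields bright, normal larvae, divide 384 by the usable fraction of injected eggs, and add a reserve. The ranking of these drivers rests mainly on one laboratory's work, so the local titration should set the dose.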